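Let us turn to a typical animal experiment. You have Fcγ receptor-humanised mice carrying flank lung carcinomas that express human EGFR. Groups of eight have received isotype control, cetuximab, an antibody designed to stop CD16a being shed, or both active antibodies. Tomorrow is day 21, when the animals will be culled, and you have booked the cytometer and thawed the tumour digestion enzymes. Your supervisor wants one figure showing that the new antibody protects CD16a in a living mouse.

Bleed the mice and build that figure from circulating NK cells. In blood, cetuximab lowers NK cell CD16a, and a working blocker prevents the loss. Blood monocytes may lose nothing, leaving you nothing to rescue.

Why pass over the tumour, where NK cells meet their coated targets? Staining there also reflects how much receptor is made and internalised. Tumour NK cells and macrophages can show lower CD16a under a combination that is successfully slowing growth. Receptor engagement and TGF-β are plausible causes, though neither is proven.

So collect anticoagulated blood, lyse the red cells and stain promptly in the cold, using a CD16 clone that does not compete with your blocker. Gate live CD45⁺CD3⁻NK1.1⁺ singlets, excluding myeloid cells and never selecting on CD16. Set the threshold with a fluorescence-minus-one control and calculate 100 × CD16a⁺ NK cells / all NK cells per mouse.

The evidence for this pattern is narrow, so first confirm that cetuximab alone falls below isotype. Then test whether the combination exceeds cetuximab alone.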